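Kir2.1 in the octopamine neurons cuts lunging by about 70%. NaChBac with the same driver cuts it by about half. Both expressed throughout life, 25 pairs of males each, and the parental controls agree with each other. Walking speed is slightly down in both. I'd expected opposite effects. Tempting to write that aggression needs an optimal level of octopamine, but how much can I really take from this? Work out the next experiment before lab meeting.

I can only say that both manipulations reduce lunging. An optimum needs evidence that NaChBac raises octopamine release, and both channels may be silencing. NaChBac's long plateaus can suppress spiking in some fly neurons, though it excites others. Compensation or developmental damage could also reduce output. Slower walking may contribute, so I'll first reanalyse lunges per distance walked.

- Next I'll count the neurons and patch about ten per group at the assay age, comparing fast spikes against injected current in NaChBac and control males. Fewer spikes would undercut the optimum. Failing that, I'll image cell bodies, since axonal calcium can look normal with little spiking.
- Alongside, I'll activate acutely with CsChrimson at several intensities, using retinal-free controls. A rise then fall in lunging, with walking intact, would support an optimum.
- Then I'll restrict both channels to adults with tub-GAL80ts, rearing at 18°C and inducing for two days at 30°C, with identically shifted parental controls. If the NaChBac defect disappears, development or prolonged expression is the likely cause. Even brief expression can suppress spiking, so I'll record again before calling it activation.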